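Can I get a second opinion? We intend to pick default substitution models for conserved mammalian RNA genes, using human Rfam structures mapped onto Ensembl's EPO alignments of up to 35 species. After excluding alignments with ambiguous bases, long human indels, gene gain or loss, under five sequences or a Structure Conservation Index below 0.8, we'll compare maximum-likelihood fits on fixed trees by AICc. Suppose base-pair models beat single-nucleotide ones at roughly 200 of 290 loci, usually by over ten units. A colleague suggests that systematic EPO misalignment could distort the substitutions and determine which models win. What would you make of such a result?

For misalignment to decide this comparison, it would have to favour pairing at a large share of 200 loci, usually by over ten AICc units. EPO aligns genomic sequence without knowledge of RNA structure, so its errors should tend to break pairs rather than manufacture compensatory changes. Conserved mammalian genes are also relatively easy to align, and the indel and structure filters remove the worst cases. Errors might flip marginal loci, but are unlikely to create the overall pattern.

A second consideration is whether the likelihoods describe the same data. Sixteen-state pair models compare directly with single-nucleotide models, whereas models that pool mismatches need a likelihood correction first. This is a routine requirement, and nothing stated suggests it has been missed.

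Finally, the Structure Conservation Index filter selects loci where pairing is maintained. That limits generalization, but matches the intended use on conserved RNA genes.

The result would therefore support base-pair models as the default for stems in these genes, with single-nucleotide models for loops. Since roughly 90 loci favour otherwise, selection per locus remains worthwhile where practical. Systematic misalignment is an unlikely explanation.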